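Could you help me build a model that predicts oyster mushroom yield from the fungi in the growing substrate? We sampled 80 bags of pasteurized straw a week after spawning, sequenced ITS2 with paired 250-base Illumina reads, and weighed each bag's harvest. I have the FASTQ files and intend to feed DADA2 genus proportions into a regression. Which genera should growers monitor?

First make sure your best predictor reaches the table. Trichoderma reads can deteriorate sharply midway, so ordinary filtering and merging may delete this mold even where it dominates. No regression can restore it.

After removing primers and read-through, apply Trimmomatic's SLIDINGWINDOW:5:20 in paired-end mode to every bag's reads. Only then filter with truncLen=0, learn errors, denoise and merge. Evidence beyond ant gardens is thin, so compare genus counts and read retention with and without trimming, checking that long amplicons survive. Fit your yield model once that table holds up.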